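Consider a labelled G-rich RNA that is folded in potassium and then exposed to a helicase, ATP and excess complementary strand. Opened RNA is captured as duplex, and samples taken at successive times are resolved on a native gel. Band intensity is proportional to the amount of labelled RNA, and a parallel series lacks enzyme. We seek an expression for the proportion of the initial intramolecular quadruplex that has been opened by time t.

Annealing can distribute strands between intramolecular quadruplex, M, and intermolecular quadruplex, H, which usually migrates slowest. Opening either produces the same duplex, D.

Divide each intensity by T = M + D + H to cancel loading differences, extending T if other RNA species appear. For three species, the fractions obey

m + d + h = 1.

Comparing time t with time zero gives

d(t) − d(0) = [m(0) − m(t)] + [h(0) − h(t)].

Define the proportional losses as U = 1 − m(t)/m(0) and V = 1 − h(t)/h(0). Substitution yields

d(t) − d(0) = m(0)·U + h(0)·V.

Duplex therefore supplies one equation with two unknowns. Even at U = 0, it can rise by as much as h(0). Subtracting an enzyme-free control still leaves both terms, so product determines U only when the intermolecular contribution is negligible.

It follows that we must measure every band and obtain U directly from m. Helicase action on that fold requires U to exceed its enzyme-free value across replicates, and constant m means no detectable intramolecular unfolding. U omits RNA that refolds before capture and represents net loss if M and H interconvert.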